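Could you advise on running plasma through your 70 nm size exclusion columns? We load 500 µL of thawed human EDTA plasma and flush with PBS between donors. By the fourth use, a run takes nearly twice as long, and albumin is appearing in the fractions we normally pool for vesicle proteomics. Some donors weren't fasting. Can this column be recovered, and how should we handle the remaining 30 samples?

The column is probably fouled with lipoproteins and aggregates from thawed plasma, which PBS alone clears poorly. Fouling slows the flow and makes it uneven, letting albumin spread into earlier fractions. Cleaning may recover it, but I'd move the study samples to fresh columns and keep this one for method work.

To clean it, follow the sodium hydroxide step in the column's instructions, typically 0.5 M, then immediately flush with at least two to three column volumes of filtered PBS, until the eluate pH matches the buffer. Time a fixed volume against a new column, then run spare plasma and measure protein in each fraction. Retire it if flow stays slow, protein still elutes early, or the bed has cracks or gaps. Visible bubbles point to trapped air, the other likely cause, so use degassed buffer with everything at room temperature.

For the remaining samples, thaw completely, spin at 1,500 g for 10 minutes and then 10,000 g for 10 minutes, and draw 500 µL from beneath any floating fat without disturbing the pellet. Chylomicrons rise, so simply taking the supernatant carries them along. The faster spin costs some large vesicles, so treat every sample identically. Collect by volume rather than time, and clean and re-equilibrate between donors.

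Budget about five runs per column, meaning six columns and a spare, and replace one sooner if its flow time remains about 20 to 25% above baseline after cleaning. Randomize study groups across columns, record run order and visible lipemia, and collect an occasional PBS blank to check carryover. Run the milkiest samples last on each column. If albumin persists on a fresh column, drop the last fraction from your pool.

Rerun the affected donors if you have spare plasma, or concentrate and repurify their pools and flag them in the analysis. Large lipoproteins co-elute even on a healthy column, so track ApoB in the proteomics and request fasting draws in future.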